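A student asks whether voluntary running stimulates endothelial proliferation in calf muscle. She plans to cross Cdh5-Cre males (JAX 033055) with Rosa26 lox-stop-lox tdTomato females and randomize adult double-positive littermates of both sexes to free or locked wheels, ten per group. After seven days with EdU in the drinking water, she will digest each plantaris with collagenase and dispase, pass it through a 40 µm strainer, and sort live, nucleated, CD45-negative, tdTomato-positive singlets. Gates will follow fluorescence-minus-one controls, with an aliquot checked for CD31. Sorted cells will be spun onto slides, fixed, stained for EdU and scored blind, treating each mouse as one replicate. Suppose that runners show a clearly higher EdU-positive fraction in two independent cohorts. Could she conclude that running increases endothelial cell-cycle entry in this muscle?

An EdU-positive nucleus on these slides belongs to a sorted cell that made DNA during the week, or descended from one that did. I want to know whether runners could yield more of them if their endothelium stayed quiet.

The strongest alternative is blood cells. Constitutive Cdh5-Cre acts in the embryonic endothelium that produces blood stem cells, so many adult leukocytes will carry tdTomato. Unaccustomed running could recruit recently divided myeloid cells and mimic the result. However, she excludes CD45-positive cells, and requiring a nucleus removes platelets and mature red cells. Dispase can trim surface antigens, but CD45 generally remains usable after this digestion, and the CD31 aliquot would expose substantial contamination by macrophages or stromal cells.

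Proliferating pericytes or satellite cells might travel attached to endothelial cells. Straining and singlet gating should remove most such pairs, and remaining pairs would usually be visible on the slides. The click reaction can dim tdTomato, but identity has already been established by sorting. DNA repair incorporates far less EdU than replication, so it is unlikely to produce clearly positive nuclei.

Runners may drink more and therefore receive more EdU. That could shift a few borderline cells, but she is counting labelled nuclei after a week of exposure, so I would expect a modest intake difference to affect brightness much more than the positive fraction. Division of labelled cells also increases that fraction, which means it is not an exact entry rate, though it still reflects proliferation. Locked wheels account for cage enrichment, and the plantaris is recruited during wheel running.

I would go ahead as planned. The main risk, mistaking labelled leukocytes for endothelium, is already addressed, and the others seem too small to explain a clear, repeated difference. With that result in both cohorts, I am fairly confident she could conclude that running increases endothelial cell-cycle entry in the plantaris over those seven days.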